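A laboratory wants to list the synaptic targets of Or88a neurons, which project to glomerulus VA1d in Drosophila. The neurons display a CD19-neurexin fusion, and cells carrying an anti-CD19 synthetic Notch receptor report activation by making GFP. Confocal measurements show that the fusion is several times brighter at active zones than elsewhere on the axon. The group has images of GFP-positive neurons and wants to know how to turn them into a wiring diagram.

Begin with what turns a cell green. As a rough model, its activation is A = B + R × (S + N), where B is ligand-independent background, R is receptor availability, S is ligand encountered at synapses, and N is ligand encountered at other contacts. GFP becomes visible when A crosses a threshold.

Staining shows that ligand is concentrated at synapses. It does not show that R × N is too small to matter. This probably explains why well-enriched neurexin fusions label projection neurons of other glomeruli. Nor does visible axonal ligand prove failure, since syndecan fusions can have it and remain selective. The effect of N must be measured in cells for which S is zero, and the procedure follows from that.

1. Choose promising ligands. Put CD19's extracellular domain after neuronal synaptobrevin's transmembrane segment or at syndecan's amino terminus, and give the receptor neuroligin's intracellular domain.
2. Make cells with S = 0 recognizable. Drive ligand in Or88a neurons, restrict receptor to projection neurons across many glomeruli, and use membrane GFP. Uniglomerular neurons with dendrites outside VA1d are the non-partners. Multiglomerular neurons may have S above zero and are scored separately.
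3. Isolate N. Count labeled non-partners per lobe with and without the ligand driver. The driverless flies reflect B alone, so an excess over them disqualifies the ligand. This is the decisive step.
4. Check R. Low receptor could hide true partners, so compare VA1d labeling with known cell counts and stain for tagged receptor.
5. Vary dose. A second ligand copy can raise both S and N, so repeat step 3.
6. Compare both ligands, reporting the fraction of hemispheres showing each partner.

The model is only a guide. Evidence covers a few glomeruli and is mixed between laboratories, so test your own constructs, and confirm new connections by electron microscopy or paired recordings.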